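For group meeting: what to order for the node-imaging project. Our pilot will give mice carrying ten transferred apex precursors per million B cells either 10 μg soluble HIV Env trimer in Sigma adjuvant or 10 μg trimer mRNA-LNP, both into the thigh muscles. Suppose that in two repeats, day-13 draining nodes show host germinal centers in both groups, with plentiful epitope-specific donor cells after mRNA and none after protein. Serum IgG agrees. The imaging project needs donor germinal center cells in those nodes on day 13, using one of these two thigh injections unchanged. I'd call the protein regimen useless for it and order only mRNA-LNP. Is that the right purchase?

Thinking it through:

What does the imaging project need? It needs donor germinal center cells in the draining nodes on day 13, after one of these exact injections. The pilot examines the same cells, nodes, day and route, so little is being extrapolated.

Could the protein injection simply have failed, or could the wrong nodes have been collected? Host germinal centers in both groups make that less likely, although they do not prove a response to intact trimer. Could the transfer or donor staining have failed? Plentiful donor cells after mRNA argue against that. Could such rare precursors be missed by chance? In one mouse they could, but the same split in two repeats makes chance a poor explanation. Serum IgG points the same way.

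Might protein recruit these cells elsewhere, later or under other conditions? It might. A different route, adjuvant or precursor frequency could change the result, and I would not conclude that soluble trimer cannot prime them. Would that change the purchase? No. A response in the spleen or at a later date supplies nothing for these images, and the regimen cannot be altered. The same holds if the trimer degrades in the node or host cells outcompete the donors.

Could the donor cells after mRNA lie outside germinal centers? I read your description as placing them within the germinal center response. Plentiful epitope-specific cells in those nodes on day 13 fit that reading, and nothing given suggests otherwise.

I am confident that the decision follows from the supposed results. The protein regimen is unsuitable for this particular project, so go ahead and order only the mRNA-LNP.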